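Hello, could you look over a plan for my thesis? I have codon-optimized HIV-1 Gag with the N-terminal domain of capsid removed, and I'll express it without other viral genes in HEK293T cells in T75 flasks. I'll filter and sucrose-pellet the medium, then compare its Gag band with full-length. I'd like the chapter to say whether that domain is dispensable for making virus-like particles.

Your construct and cell line are the very combination known to give a pellet band while the cells display dense membrane patches without recognizable particles. A band therefore can't establish dispensability.

Fix the producer cells at 48 hours for thin-section electron microscopy, alongside full-length and empty-vector flasks. Image detergent-free mutant and full-length pellets too before claiming that no particles come out. Require spherical buds and free particles before calling the domain dispensable. If only the full-length sample has spheres and your mutant has patches, write that it releases pelletable Gag but assembles abnormally.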